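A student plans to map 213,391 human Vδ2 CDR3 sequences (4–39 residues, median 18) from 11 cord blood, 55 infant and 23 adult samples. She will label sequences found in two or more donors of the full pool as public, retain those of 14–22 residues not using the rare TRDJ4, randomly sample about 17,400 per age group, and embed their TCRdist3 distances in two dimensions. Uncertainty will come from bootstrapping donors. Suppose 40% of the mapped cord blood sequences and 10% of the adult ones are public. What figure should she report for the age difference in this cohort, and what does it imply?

The first thing I would check is whether the mapped sequences still represent the cohort. Random sampling preserves public fractions and J usage in expectation, adding only about 0.4 percentage points of error at this size. Because she assigns labels beforehand, dropping a sequence's match cannot turn it private.

The filters are not random, and short, nearly germline sequences are often public. However, TRDJ4 is rare and the length window surrounds the median, so most sequences should remain. Even if roughly 15% were excluded from each group, with every excluded adult sequence public and every excluded cord sequence private, cord blood would still lead by about 10 points. Realistically, losing short sequences shifts the gap by a few points and may understate it.

TCRdist was developed for αβ receptors, whose CDR3 lengths vary much less than those of δ chains, so gap penalties could shape the map. Her length window limits this, and the public labels depend on sequence identity, so the embedding cannot alter these percentages.

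She should report a difference of 30 percentage points, 40% versus 10% or fourfold, among 14–22 residue, non-TRDJ4 sequences. The donor bootstrap should keep the original labels, so that a donor drawn twice does not count as two people. The result implies that cord blood Vδ2 repertoires are substantially more shared and adult ones more private, consistent with fetal rearrangements having few added nucleotides. The absolute percentages are specific to this 89-sample pool and its sequencing depth.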